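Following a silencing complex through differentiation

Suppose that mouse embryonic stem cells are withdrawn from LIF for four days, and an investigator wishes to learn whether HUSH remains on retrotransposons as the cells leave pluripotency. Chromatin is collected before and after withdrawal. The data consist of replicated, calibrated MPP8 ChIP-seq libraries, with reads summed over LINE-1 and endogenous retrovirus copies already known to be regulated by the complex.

A hasty analysis would take steady or rising MPP8 as proof of retention, even though HUSH might be departing. MPP8 has a second association, with TRIM28 complexes, particularly on LTR elements. Since one element can host both, neither validated targets nor careful calibration reveals which complex supplies the signal.

The remedy is to measure the defining subunit, TASOR, at both time points, ideally through an endogenous tag. Separate the starting peaks into TASOR-positive and MPP8-only groups, then subdivide by TRIM28 occupancy, H3K9me3 and repeat family, keeping LINE-1 and LTR copies apart. For each protein and group, calculate log2(day 4/day 0) from normalized signal.

TASOR gives the answer. Where it declines and MPP8 increases, HUSH has been lost and independent MPP8 binding has grown. A similar increase at TRIM28-bound, MPP8-only sites strengthens that interpretation. Immunoblots, co-immunoprecipitation and LINE-1 ORF1 levels then test abundance, assembly and silencing.

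This behavior is documented only in embryonic stem cells, so the paired profiles must establish whether it also occurs in their differentiating progeny.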